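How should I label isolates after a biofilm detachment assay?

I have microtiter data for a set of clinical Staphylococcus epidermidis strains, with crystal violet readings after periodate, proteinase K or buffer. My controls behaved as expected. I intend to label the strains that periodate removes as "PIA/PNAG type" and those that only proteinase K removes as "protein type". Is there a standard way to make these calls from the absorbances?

What stands out is that your "protein type" treats survival in periodate as proof that PNAG is unnecessary. Even heavy PNAG producers that depend on the polymer can survive it while a control detaches normally. The likely reason is that periodate attacks the sugar rings without cutting the chain. Because a biofilm can also need protein at the same time, mixed matrices can land in your protein category.

Base the PNAG call on dispersin B, which does cut the chain. Incubate washed wells with 20 µg/ml at 30°C for half an hour, next to matched buffer wells. After staining and blank subtraction, percentage removal is 100 × (1 − treated/control). Let replicate variability and strains of known PNAG dependence and independence guide your cutoff.

Strains responding to this enzyme alone are PNAG-dependent, and those responding to both enzymes are mixed. Reserve "protein-dependent, PNAG-independent" for protease-only strains with a negative anti-PNAG blot.

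Not every lab finds periodate-resistant biofilms, and the reason is unknown. Compare both reagents on one plate to see whether periodate misses any of your PNAG-dependent strains.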